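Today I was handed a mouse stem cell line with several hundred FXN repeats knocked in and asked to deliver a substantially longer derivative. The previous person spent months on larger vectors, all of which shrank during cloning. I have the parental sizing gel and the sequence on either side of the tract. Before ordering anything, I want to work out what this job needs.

My instinct is to nick beside the repeat and protect the flanks. But that idea comes from C9orf72, and motifs behave differently. At FXN, I could end up with tidy flanks and no gains. I need wild-type Cas9, and I needn't assume that a break will collapse the tract. Most clones should hold their length, with a few percent gaining a hundred or two hundred copies.

I'll place one cut in unique DNA about 15 bp away, delivering 120 pmol protein precomplexed with 230 pmol guide to two million cells by electroporation. They go onto feeders, then gelatin after two days, and I pick on day ten.

How many do I pick? A 95% chance of one hit takes ln(0.05)/ln(1−p) colonies, about 100 at 3% or 300 at 1%. Support for that rate is slim and other labs' experience is mixed, so I'll allow for 300 and re-estimate from plate one.

I'll size them by PCR against parental DNA and untreated subclones, verify candidates and flanks with long reads, and save unexpanded siblings with cut-site indels for comparison.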